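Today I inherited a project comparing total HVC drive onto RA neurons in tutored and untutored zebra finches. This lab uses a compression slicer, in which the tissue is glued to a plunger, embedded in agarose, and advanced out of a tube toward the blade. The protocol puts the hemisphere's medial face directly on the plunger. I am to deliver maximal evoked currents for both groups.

Whatever machine does the cutting, I can only recruit axons that run unbroken from the electrode to the cell. A flat plunger gives straight parasagittal slices, and the tract can leave that plane even though both nuclei sit about equally far from the midline. A straight fiber misaligned by θ crosses thickness t within t/tan θ. For 300 µm and 26°, that is about 600 µm, and my electrode will be about 1 mm from RA.

So I need a firm wedge of about 26° on the plunger. I will glue the medial face to it, with the dorsal edge at the thin end, then embed and cut at 300 µm.

Support for that exact angle is slight. In pilot birds I will prepare one side with the wedge and one without, looking for bigger maximal currents with unchanged single-fiber responses. Failing that, I will check the wedge's direction and try nearby slopes. Both groups then get identical mounting, or cutting damage could look like an effect of tutoring.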